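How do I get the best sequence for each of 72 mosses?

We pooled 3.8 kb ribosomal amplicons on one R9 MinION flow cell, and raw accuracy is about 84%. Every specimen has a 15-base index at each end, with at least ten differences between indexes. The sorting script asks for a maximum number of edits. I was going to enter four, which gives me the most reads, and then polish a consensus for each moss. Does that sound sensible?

Enter two, and insist on both indexes. At your accuracy, four edits can admit other mosses' reads despite the spacing, through damaged indexes and accidental matches nearby. Polishing won't reliably outvote them, and you risk about ten times as many consensus errors.

Aim for 100 or more filtered reads per moss, with 30 as the floor. Below that, try three edits, then sequence again. These cutoffs aren't widely validated, so check a few mosses against independent sequences, repeatedly subsampling their reads to see where extra depth stops helping.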